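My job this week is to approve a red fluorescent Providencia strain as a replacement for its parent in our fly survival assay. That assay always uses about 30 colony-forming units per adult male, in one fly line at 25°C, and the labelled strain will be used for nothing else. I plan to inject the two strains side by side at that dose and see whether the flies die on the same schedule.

Is one dose enough? It would not be if I were claiming that the insertion leaves virulence untouched. A P. alcalifaciens mutant can look like wild type in flies at about 30 CFU and still kill more slowly and less often at about 10, so that claim would need a comparison below full lethality too.

But this strain will only ever be used at 30 CFU, under the conditions I am testing. A defect confined to lower doses could not affect any of our measurements.

I will inject over 50 flies per strain on the same day, add a buffer group, and plate both suspensions to confirm that viable counts agree. I will count survivors every 2–6 hours and repeat with fresh cultures. Beforehand, I will set the largest shift in median survival we can tolerate, since a nonsignificant log-rank test alone does not show equivalence. If the confidence interval for the shift lies inside that margin, I will approve the strain for the 30 CFU assay.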